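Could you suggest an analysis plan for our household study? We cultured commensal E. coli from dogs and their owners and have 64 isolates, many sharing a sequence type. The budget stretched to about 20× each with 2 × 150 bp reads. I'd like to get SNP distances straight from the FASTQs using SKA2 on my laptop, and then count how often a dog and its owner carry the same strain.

The usual route is to build with defaults, but their minimum k-mer count of 5 throws away real variants along with errors at your depth. You could lose half or more of the SNPs and overstate strain sharing.

Start instead with `ska cov` at your intended k, making sure to include the lowest-yield libraries. Inspect the fitted cutoff and the histogram's valley, which is the more sensitive guide for shallow data. Give that value, probably 3, to `ska build --min-count`. Expect roughly 90% recall, and recheck borderline households at adjacent thresholds.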